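Nocodazole can increase dynein in extracted cells

When U2OS cells are treated with nocodazole and extracted with detergent on the dish, tubulin in the residue falls, but dynein, dynactin, BICD2 and LIS1 rise. Identifying microtubule-associated proteins only by their loss therefore misses dynein, and normalising to dynein would distort other measurements.

After nocodazole, the dynein subunit DYNC1LI1 moves to the nuclear envelope and stays there through extraction. Such relocation probably explains the group's rise, although how much comes from the envelope rather than kinetochores, the cortex or stalled cargo isn't established. Either way, do not use dynein as a loading control or as a positive control for microtubule loss in this assay.

The following procedure is workable, though not shown to beat alternatives. Titrate nocodazole around 6 µM for one hour against a DMSO control, expecting a few microtubules to survive. Extract for five minutes at 4°C in 100 mM PIPES pH 6.9, 5 mM MgCl2, 1 mM EGTA, 30% glycerol and 0.1% each of NP-40, Triton X-100, Tween-20 and 2-mercaptoethanol. Dissolve the residue in 8 M urea for blotting or mass spectrometry. Confirm that tubulin and EML4 or MAP4 fall.

Rank candidates by depletion, but keep those that rise for follow-up. Image candidates with and without nocodazole, before and after extraction, to see which structure retains them.

The rise is known from one cell line, drug regimen and extraction protocol, and isn't established elsewhere. It is also selective, as most proteins change little.

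To check another system, blot equal cell equivalents of replicate DMSO and nocodazole residues for tubulin, DYNC1LI1 and a histone loading control. If tubulin does not fall, re-titrate and check extraction. If dynein falls with tubulin, depletion detects it, but other proteins could still relocate. If dynein rises or stays level, depletion misses it, so image unchanged candidates too. To locate any gain, quantify DYNC1LI1 on extracted coverslips from both treatments, including mitotic cells. Gain mainly at nuclear rims supports envelope recruitment; gain mainly elsewhere supports other sites.

Reading loss as microtubule association remains right for proteins that fall with tubulin and localise to microtubules, such as TRIM3 and LGALSL. Microtubule-dependent pelleting of purified proteins, judged against a no-microtubule control, also reports binding, because no other cell structures are present.

If a protein falls with tubulin and imaging places it on microtubules, accept it as microtubule-associated. If a suspected binder rises or stays level, image it before ruling it out.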